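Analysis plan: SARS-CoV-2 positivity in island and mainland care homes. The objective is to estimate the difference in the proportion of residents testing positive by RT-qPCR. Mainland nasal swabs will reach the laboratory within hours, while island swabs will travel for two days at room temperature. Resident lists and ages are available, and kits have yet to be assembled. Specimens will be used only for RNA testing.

The default would be to compare swabs shipped in ordinary medium, but nasal RNases could erase weak island positives before any laboratory treatment. We will therefore issue tubes already holding proteinase K (0.4 mg/mL in 1 mL nuclease-free water), which keeps unrefrigerated for about two weeks. Within three days of collection, tubes will be heated unopened (37°C, then 75°C, 30 minutes each) and extracted. Because supporting evidence is sparse, we will first validate inactivation, transit stability and agreement on paired patient swabs. We will then compare positivity, accounting for age and clustering by home.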